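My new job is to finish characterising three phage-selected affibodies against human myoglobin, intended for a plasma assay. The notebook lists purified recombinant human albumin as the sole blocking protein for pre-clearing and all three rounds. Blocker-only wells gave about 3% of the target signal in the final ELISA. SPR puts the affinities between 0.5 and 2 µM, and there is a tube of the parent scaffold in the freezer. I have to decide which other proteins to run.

Most people would start with haemoglobin, the obvious relative in a blood sample, and add albumin as an unrelated control. I think that is right here. I would change the priorities if the blocker had contained a globin, as serum with some haemolysis does. Pre-clearing can leave binders to a relative in the blocker, so I would then need to test that relative in purified form. But this selection used only recombinant albumin, which shares neither fold nor ancestry with myoglobin. There is no blocker homologue to add.

I will therefore run each affibody over human haemoglobin and myoglobin, doubling the concentration from about 0.08 to 10 µM. Albumin needs only the highest concentration, and the parent scaffold gets the same set of surfaces. Using one fitting model, I will divide the haemoglobin Kd by the myoglobin Kd and flag estimates above 10 µM as approximate. A ratio near one would rule a clone out, while albumin binding would suggest stickiness. Clones that pass can move on to spiked plasma.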